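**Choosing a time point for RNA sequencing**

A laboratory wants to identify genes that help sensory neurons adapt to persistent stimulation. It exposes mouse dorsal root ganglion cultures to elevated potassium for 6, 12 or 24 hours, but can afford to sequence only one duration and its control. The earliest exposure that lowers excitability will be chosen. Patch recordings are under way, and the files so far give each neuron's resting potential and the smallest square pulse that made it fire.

Base the choice on both ramps and steps, delivered to every neuron, and treat failure to fire on a ramp as data. The existing files cannot rule out adaptation at any duration. An abrupt pulse can reach threshold before sodium channels inactivate, letting a cell with reduced sodium current fire once at its usual rheobase, or minimum effective current. Gradual depolarization and repeated firing require channels to stay available. This mechanism is inferred, but the practical risk is clear: the laboratory could pass over the very samples it wants.

For each duration and its control, proceed as follows.

1. Patch within an hour of washout. Note resting potential and input resistance, and hold the membrane at −60 mV.
2. Inject 1 s ramps whose peaks grow by 10 pA per sweep, ending at reliable firing or 1 nA. Never vary the duration, because the response depends on slope. Establish beforehand that most controls fire within this range.
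3. Determine step rheobase using 1 s pulses spaced 10 pA apart.
4. Count spikes at one, two, three and four times step rheobase. A shift toward single spiking may emerge only with the strongest pulses.
5. Classify cells as single, repetitive or delayed spikers, with delayed meaning a latency of at least 100 ms at rheobase. Measure the first spike's half-width and fall time, which may shorten.
6. Verify that cells silent on ramps still fire to steps. This separates accommodation from a failed recording.
7. Compare the proportions responding to ramps by Fisher's exact test. Compare ramp rheobase with silent cells censored at 1 nA, and then among responders only. Using responders alone would remove the least excitable neurons.

Sequence the earliest duration with a convincing change in the ramp outcomes, even if step rheobase is flat. To learn whether that change reverses, return sister cultures to normal medium for 24 hours and test them against controls of equal culture age.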